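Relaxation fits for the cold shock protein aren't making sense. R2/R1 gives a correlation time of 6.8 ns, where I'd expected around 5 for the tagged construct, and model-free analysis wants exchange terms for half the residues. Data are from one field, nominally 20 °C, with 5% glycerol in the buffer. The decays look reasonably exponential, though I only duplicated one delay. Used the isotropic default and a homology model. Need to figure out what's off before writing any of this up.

The 6.8 ns may be right. If my 5 ns estimate was for water at 25 °C, cooling to 20 °C and adding 5% glycerol each raise it by about 15%, giving roughly 6.6 ns. The widespread exchange terms are more likely a fitting artifact, so I'll check these in order:

1. My errors may be too small, since one duplicate constrains them poorly. I'll refit with a 3 to 5% floor and see how many terms survive.
2. The diffusion model may be wrong. I'll exclude the tag, residues with NOE below 0.65 and R2/R1 outliers, then try an axial tensor, remembering that homology model NH vectors are approximate. Elevated R1R2 products would favor real exchange over anisotropy.
3. The protein may self-associate. I'll repeat R1 and R2 at a third of the concentration, and work dilute if the correlation time falls.
4. Temperature or R2 may be off. I'll calibrate with deuterated methanol, interleave delays with heating compensation, and cross-check against offset-corrected R1ρ.

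Some exchange could be real, because cold shock proteins can fold and unfold on the millisecond timescale. Any surviving terms need CPMG dispersion or a second field before I report them. Failing that, I'll present the rates and reduced spectral density mapping, which needs no structure.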